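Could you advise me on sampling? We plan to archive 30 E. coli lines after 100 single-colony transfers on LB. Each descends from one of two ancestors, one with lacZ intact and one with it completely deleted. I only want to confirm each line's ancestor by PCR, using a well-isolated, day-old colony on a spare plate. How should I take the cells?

Touching a colony leaves most of it behind, which misleads whenever the uncollected cells differ in what you are scoring. People who skim for cultured marrow fat cells can miss them in this way, because the cells sink, probably for want of enough lipid.

Position matters in colonies too. Repeated centre picking yields slower-growing, more stress-tolerant lines than edge picking, probably through starvation in the interior, which is why mutation accumulation lines should be passed from mixed whole colonies.

But your answer was fixed in the cell that founded the colony. Centre and rim inherit the same ancestral lacZ state, so favouring either cannot change the identification. Touch any convenient part with a sterile tip, put a barely visible amount into the PCR, and run both ancestors and a no-template control alongside as usual.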